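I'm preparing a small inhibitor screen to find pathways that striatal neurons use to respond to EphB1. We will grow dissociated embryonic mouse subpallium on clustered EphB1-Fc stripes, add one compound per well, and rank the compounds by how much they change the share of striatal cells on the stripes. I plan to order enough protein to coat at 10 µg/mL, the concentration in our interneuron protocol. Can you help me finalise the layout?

Settle the coating before ordering. Your concentration repels interneurons but leaves striatal neurons evenly distributed, so a compound that blocks their accumulation would look inactive.

First compare 10 µg/mL EphB1-Fc, preclustered with 30 µg/mL fluorescent anti-human IgG, against 50 µg/mL with 80 µg/mL. The second mix puts most striatal neurons on the stripes. Increase both reagents, as their individual effects are unknown. Run an Fc-only control for each, matching molarity and antibody.

Identify striatal cells by Isl-1, count them apart from the rest and correct for stripe area. Interneurons avoid either coating and would blur a pooled ranking.

A Src activator abolishes the accumulation, which makes it a useful reference compound. Describe hits as changing accumulation, because a claim about stopping requires a motility assay. Likewise, an even spread after treatment does not prove that cells no longer detect EphB1.

If the Fc stripes shift cells too, investigate a coating artefact first. If they stay even and untreated striatal cells gather only on the higher coating, order for 50/80 µg/mL and screen there.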